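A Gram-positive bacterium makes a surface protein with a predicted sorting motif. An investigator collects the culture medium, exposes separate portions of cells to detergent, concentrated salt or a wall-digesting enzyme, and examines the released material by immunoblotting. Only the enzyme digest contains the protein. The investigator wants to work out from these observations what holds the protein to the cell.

Consider three possible states. A loosely bound protein leaves in a wash that disrupts its contacts. A covalently anchored protein survives washing and leaves when the wall is digested. A trapped or very tightly bound protein also survives washing and leaves on digestion. The last two states predict identical blots, so the observations establish only tight association. How common the third state is remains uncertain.

Separating them requires changing something that the covalent route depends on. Sortase forms the bond by acting on the sorting motif, so either mutate that motif or delete all sortases, including pilus sortases.

Protein that loses its anchor could appear in any fraction. Therefore, compare medium, SDS, LiCl, buffer and mutanolysin samples from mutant and parent at equal cell equivalents, calculated as optical density times culture volume.

Unanchored protein may still stick, so even a partial shift into medium or washes supports motif-dependent or sortase-dependent anchoring. For the same reason, an unchanged pattern decides nothing. Direct proof requires chemistry, such as identifying the peptidoglycan-linked peptide by mass spectrometry.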